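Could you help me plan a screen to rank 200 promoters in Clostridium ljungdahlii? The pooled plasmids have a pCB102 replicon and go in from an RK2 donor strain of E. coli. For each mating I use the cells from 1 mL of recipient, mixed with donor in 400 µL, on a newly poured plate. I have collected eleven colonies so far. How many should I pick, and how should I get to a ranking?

First move your matings onto agar dried for days, and let a small, dense mixture dry on it completely. Eleven colonies represent at most eleven promoters, and repeating wet matings will fill the gaps very slowly, probably because liquid keeps the partners apart.

Dry rich, nonselective 1.5% agar unsealed and inverted at 37 °C for one to two days, then make it anaerobic. Since only a couple of recipients per million acquire a plasmid, harvest 40 mL at OD600 0.2–0.3. Combine that pellet with anaerobically washed cells from 40 mL of donor, totalling about 100 µL. Spread, incubate unbagged and anaerobically at 37 °C for 12–20 hours, and embed the recovered cells in selective low-melting agarose.

For an evenly mixed pool, N independent colonies cover a fraction of about 1 − exp(−N/200), so aim for 600 to reach 95%. The size of the drying benefit is uncertain, so let a pilot mating tell you how many plates that requires. Then identify each clone's promoter, check plasmid integrity, and rank expression using replicate cultures.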